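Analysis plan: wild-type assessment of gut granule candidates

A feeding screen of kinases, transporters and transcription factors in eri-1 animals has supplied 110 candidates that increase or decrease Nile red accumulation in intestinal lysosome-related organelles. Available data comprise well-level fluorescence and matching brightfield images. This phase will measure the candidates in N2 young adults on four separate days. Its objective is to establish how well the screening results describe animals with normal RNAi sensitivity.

Expected outcomes. We predict that many effects will diminish through milder knockdown and selection bias, and that a distinct handful will reverse, some substantially. A shrinkage model alone would miss these, since it permits sign changes only near zero. Reversal could arise because eri-1 extends silencing to tissues with opposing roles, or because partial and severe depletion act differently. We will reserve follow-up capacity for at least five or six genes. This allowance is provisional, as evidence is sparse and neither mechanism is established. Intestine-specific genes will remain eligible.

Design. N2 and eri-1 will be assayed in parallel at matched stages. All tests will be two-sided, and no candidate will be excluded for contradicting its screening direction. Every run will include empty vector, together with pgp-2 and glo-3 knockdowns, which should reduce staining in both strains.

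Estimation. Each effect will be log2(knockdown signal / empty-vector signal of the same strain), with 95% confidence intervals across days. N2 effects will be plotted against eri-1 effects with the identity line and both zero axes, since correlation alone can obscure reversals.

Classification. Candidates with intervals on opposite sides of zero will be classed as reversed, subject to independent confirmation. Those with intervals on the same side will be weakened if the N2 effect is clearly smaller, and otherwise retained. The remainder will be unresolved.

Investigation of reversals. The following checks are reasoned rather than validated. Images will be reviewed for arrest, reduced size and intestinal damage, which could affect uptake indirectly. RNAi bacteria will then be diluted with empty-vector bacteria in eri-1. Recovery of the N2 direction will favor knockdown depth, and its absence will prompt a comparison of gut-restricted and neuronal knockdown. Batch effects and eri-1 physiology will remain alternative explanations. Designation as a positive or negative regulator will require a mutant allele or tissue-specific rescue.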